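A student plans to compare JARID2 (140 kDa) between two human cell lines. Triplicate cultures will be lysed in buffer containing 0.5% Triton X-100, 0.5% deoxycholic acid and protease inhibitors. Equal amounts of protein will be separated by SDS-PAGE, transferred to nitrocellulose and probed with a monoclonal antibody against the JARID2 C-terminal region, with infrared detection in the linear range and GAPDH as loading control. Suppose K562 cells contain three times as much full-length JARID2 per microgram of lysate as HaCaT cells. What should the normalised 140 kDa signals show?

I'll follow the protein from the cell to the final ratio. JARID2 is nuclear and associates with chromatin, so this detergent mixture could leave some in the pellet, perhaps unequally between lines. That would matter for a claim about whole-cell content. Here, though, the threefold difference is specified per microgram of lysate, so extraction is already accounted for. With protease inhibitors, cold handling and prompt denaturation, substantial further loss is unlikely.

On the gel, full-length protein separates from any much shorter isoforms or cleavage products. Transfer at 140 kDa may be incomplete, but the same protein on the same membrane should lose a similar fraction in each lane, preserving the ratio.

The antibody could then recognise shorter forms that retain the C-terminus, or an unrelated protein. I would not call an unexpected band a new JARID2 form without a knockdown, but a band elsewhere contributes nothing to the 140 kDa measurement. A cross-reacting protein would have to co-migrate and be reasonably strong. For example, a background in both lines equal to the true HaCaT signal would turn threefold into twofold. Nothing here suggests such a band, and linear infrared detection should keep signal proportional to amount.

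Last comes division by GAPDH, whose abundance per microgram need not be identical in two different lines. If K562 had 20% more, the normalised ratio would be 2.5. Erasing the difference would take three times as much GAPDH, which is unlikely and would be obvious with equal protein loaded. A total-protein stain would reveal any smaller bias.

I expect the normalised 140 kDa signal to be about three times as high in K562 as in HaCaT, so roughly 3 with HaCaT set to 1. Any shorter bands should be quantified separately, since this ratio describes full-length JARID2 only.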